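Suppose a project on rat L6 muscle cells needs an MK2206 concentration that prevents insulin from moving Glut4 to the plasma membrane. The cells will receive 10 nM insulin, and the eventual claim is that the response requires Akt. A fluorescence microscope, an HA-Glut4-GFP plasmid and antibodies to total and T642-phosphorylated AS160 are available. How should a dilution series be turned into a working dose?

Begin with what generates each signal. GFP reports how much Glut4 reporter a cell contains. In an unpermeabilized cell, HA antibody reaches only reporter at the surface. After background correction, R = HA/GFP is therefore proportional to the share at the surface.

Within a blot's linear range, B = phospho-T642/total AS160 reports phosphorylation averaged over the lysate.

Both have basal values, so insulin's effect is a difference: ΔR = R with insulin − R without, and likewise ΔB. The fractions remaining at dose d are:

T(d) = ΔR(d)/ΔR(vehicle)

P(d) = ΔB(d)/ΔB(vehicle)

The project needs T to reach zero. Dosing by blot finds where P reaches zero, and nothing in these definitions makes the two doses equal. If P outlasts T, the blot leads to an overdose. If T outlasts P, it leads to an underdose.

In cultured mouse adipocytes at 1 nM insulin, T can reach zero while P stays positive, for unknown reasons. Findings vary among laboratories, and in rat muscle cells at 10 nM this is only a risk. Both curves must therefore be measured:

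1. Express the reporter and serum-starve for 2 hours.
2. Apply vehicle or 0.01, 0.03, 0.1, 0.3, 1 or 3 µM MK2206 for 60 minutes as a starting series, then incubate for 30 minutes with or without insulin.
3. Fix, stain HA without permeabilizing, and obtain R from at least 50 cells per condition.
4. Obtain B from parallel dishes, and plot T and P against dose.

Reaching T = 0 shows a block, but attributing it to Akt takes a rescue. Introduce drug-resistant Akt2-W80A, adapting the adipocyte electroporation amounts of 30 µg with 45 µg of reporter. It should restore translocation at the chosen dose and leave it unchanged without drug. Resistance above 1 µM cannot be assumed. If rescue fails, check expression and try less inhibitor.

If the curves coincide, use blots for routine dose checks. Otherwise, take the smallest dose at which T reaches zero.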